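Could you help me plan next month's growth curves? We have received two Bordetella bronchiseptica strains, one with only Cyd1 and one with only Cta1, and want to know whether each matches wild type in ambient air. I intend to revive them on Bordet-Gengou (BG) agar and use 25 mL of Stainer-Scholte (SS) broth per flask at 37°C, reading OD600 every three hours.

Your plan needs one more plate. Cta1-only colonies taken from BG fail in SS broth, which would look like an inadequate oxidase. Taken from SS agar, they grow at close to the normal rate.

1. Streak the mutants on BG, allowing the Cta1 strain three days. Start wild type one day later and confirm hemolysis.
2. Transfer typical colonies of all three to SS agar, made with your broth supplement and about 1.5% agar. Keep them at 37°C until pickable, probably two or three days.
3. Shake three or more single-colony starters per strain in SS broth, then set your flasks to an OD600 of 0.1.
4. Plate for viable counts on SS agar alongside your readings, because turbidity misses late cell death.

The evidence for the extra passage is qualitative and limited to the Cta1 background. Your other strains get it to keep their histories alike. To see whether it matters in your hands, seed extra flasks equally from each agar. Suspect a real growth defect only if neither source works, and check any suspected suppressor by sequencing.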